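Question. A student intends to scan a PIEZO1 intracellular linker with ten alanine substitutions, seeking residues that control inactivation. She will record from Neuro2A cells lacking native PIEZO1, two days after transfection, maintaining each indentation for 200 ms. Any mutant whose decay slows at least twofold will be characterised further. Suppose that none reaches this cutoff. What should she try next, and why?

Model answer. The screen admits candidates through a single test in which deformation, and not force, is sustained. As a soft specimen accommodates, the input weakens. This limits how long the output can last, compressing the very differences being sought.

Her cells probably relax and let PIEZO1 deactivate, so even a major defect could slow the current by well under twofold. Moving to another region could mean abandoning real hits. The evidence from different groups is mixed, which makes this something to test.

She should re-examine all ten negatives, since poke decay does not isolate inactivation and a defective mutant can look entirely normal. Cell-attached pressure clamp should become her first-line screen. Holding at −60 mV in high-potassium bath, she should apply 500 ms steps up to about −80 mmHg and compare near-saturating peak-to-end ratios statistically with wild type. She should also measure the fraction of a −60 mmHg response surviving 500 ms of conditioning at −20 mmHg. Roughly half survives in wild type, and substantially more would indicate impairment. Only mutants matching on both counts should be set aside.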